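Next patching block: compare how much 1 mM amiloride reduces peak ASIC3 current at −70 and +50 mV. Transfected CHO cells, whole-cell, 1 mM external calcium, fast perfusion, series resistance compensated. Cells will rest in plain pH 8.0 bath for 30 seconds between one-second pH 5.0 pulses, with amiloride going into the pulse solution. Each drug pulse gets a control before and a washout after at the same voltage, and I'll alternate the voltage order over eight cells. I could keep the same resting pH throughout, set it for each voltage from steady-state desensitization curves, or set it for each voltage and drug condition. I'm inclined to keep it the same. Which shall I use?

A single resting pH is fair only if it leaves the channels similarly available in all four combinations of voltage and drug. Steady-state desensitization need not be identical at −70 and +50 mV, and its position also depends on calcium. That would matter near pH 7.2 or 7.4, where a small shift could change the available fraction. But the ASIC3 curve is steep, with a midpoint near pH 7.1, and pH 8.0 in 1 mM calcium lies well out on the plateau. Voltage would have to move it by a large fraction of a pH unit to have much effect, so separate curves would almost certainly lead you back to the same bath.

Amiloride is also more than a pore blocker on ASIC3, since it can alter gating and promote opening near neutral pH. If it were present between pulses, drug and control responses might start from different states. Here the cells rest in plain solution and meet the drug only with the acid, so there is no separate resting drug condition to adjust for. The pH 5.0 pulse is close to saturating for activation, which also limits the effect of modest shifts in proton sensitivity. Block has to develop as the current rises, so your result describes peak reduction during coapplication, which fast perfusion makes a reproducible measurement.

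The remaining differences are between pulses and between cells. Thirty seconds at pH 8.0 is ample for ASIC3 recovery, and the flanking control and washout responses will expose rundown or lingering drug. Taking each ratio at its own voltage cancels driving force and any fixed difference in availability. Compensation limits voltage error as current size changes, and alternating the order keeps recording time from masquerading as voltage dependence.

Keep the resting pH at 8.0 throughout, for both voltages and with or without amiloride in the pulse.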